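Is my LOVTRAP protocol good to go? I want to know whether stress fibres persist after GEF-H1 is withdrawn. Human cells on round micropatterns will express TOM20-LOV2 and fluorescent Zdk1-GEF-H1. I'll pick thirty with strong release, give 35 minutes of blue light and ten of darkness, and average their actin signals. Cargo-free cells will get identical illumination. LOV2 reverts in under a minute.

People will ask about light damage, but your illuminated cargo-free cells should reveal that. What catches my eye is that you qualify cells on one task and then rely on them for a more demanding one. Such screening lets through everything that fails only at the later stage. Pig airway cells long expanded in room oxygen are a good example: they look normal and carry the right markers, then, for reasons unknown, collapse during differentiation.

Your screen is release, while your conclusion needs the cargo to bind mitochondria again. If it doesn't, fibres maintained by free GEF-H1 will look like structural memory. Averaging would also blur recovered and unrecovered cells into one misleading partial decline.

So I wouldn't run it yet. Neither strong release nor fast reversion guarantees recapture, and plain TOM20-LOV2 does it badly with this cargo, probably because it clumps. Switch to an anchor with moxBFP between coiled-coil linkers, placed between TOM20 and LOV2, and image that tag last because its excitation triggers release. Keep the light dim, taper it over 10 minutes, and extend darkness to about 33 minutes. You should still expect to lose about half your cells, so start with at least sixty. Confirm in each that cytosolic cargo falls and mitochondrial cargo returns, analyse fibres only in those, and say how many you excluded.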